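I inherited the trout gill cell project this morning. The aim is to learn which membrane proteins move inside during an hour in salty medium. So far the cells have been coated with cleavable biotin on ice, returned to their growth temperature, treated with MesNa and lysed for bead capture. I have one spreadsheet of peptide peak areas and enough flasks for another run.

My beads can't distinguish internalized biotin from surface biotin that MesNa missed. HeLa leftovers run from under 0.1% to roughly 2%, depending on the lab, and uptake varies too, so I'll measure both, including never-warmed, stripped cells. If both are 2%, half my signal is false.

In that case, I'll cover chilled, intact cells with free streptavidin (25–50 µg/mL, 30 minutes) and wash thoroughly before lysis. Then I'll subtract the identically handled cold control, peptide by peptide. Experience elsewhere is mixed, so I must check that blocking silences that control while sparing intracellular staining.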